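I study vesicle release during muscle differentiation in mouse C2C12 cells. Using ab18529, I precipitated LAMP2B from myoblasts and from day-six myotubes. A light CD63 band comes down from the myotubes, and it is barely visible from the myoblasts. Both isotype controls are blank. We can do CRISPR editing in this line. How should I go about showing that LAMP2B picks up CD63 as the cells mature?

Your band could reflect a change in either of two isoforms. The antibody you used can recover considerable LAMP2A as well, and CD63 and Alix associate with LAMP2A. More captured LAMP2A in myotubes could thus mimic recruitment to LAMP2B, without affecting your isotype controls. Support for this cross-reaction is thin and comes from human cells, so test it in C2C12 with your vial.

At both stages, divide the lysate equally among ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG. Try 0.5% NP-40 for lysis and 0.15% for washing. Probe all eluates for each isoform, CD63 and Alix. The result to look at first is whether the ab18529 lanes contain LAMP2A.

If they do, edit exon 9A to eliminate that isoform, differentiate the cells, and precipitate again. Make sure they still form myotubes and express LAMP2B and CD63. Losing the band would mean that it required LAMP2A. Keeping it, and then losing it in a separate LAMP2B knockout, would justify naming LAMP2B as the partner. Only then should you interpret the difference between stages.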